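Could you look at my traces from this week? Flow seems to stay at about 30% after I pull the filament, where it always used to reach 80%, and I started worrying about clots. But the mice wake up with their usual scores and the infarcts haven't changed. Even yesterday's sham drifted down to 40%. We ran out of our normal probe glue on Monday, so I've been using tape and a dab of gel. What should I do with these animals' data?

Your probe mounting is the likeliest culprit. A sham shouldn't fall to 40%, the timing fits the switch to tape, and unchanged scores and infarcts argue against clots. Tape lets the probe shift or lift, especially as you handle the mouse to withdraw the filament, and the gel can dry out.

1. Keep the animals' infarct and behavioral data, but flag every trace since Monday. Mark the reperfusion readings as unreliable, and don't rescale them against the sham, since drift varies between animals.
2. Review each initial drop. A sharp fall from a stable baseline at insertion still supports occlusion.
3. If reperfusion is a preset inclusion criterion, record the deviation, treat all groups alike, and analyze with and without these mice. Decide this before unblinding.
4. Get your usual glue, or fix the probe holder to clean, dry skull with cyanoacrylate and accelerator. Tape the cable down separately, leaving a slack loop.
5. Record a sham for the full procedure length. With the carotid open, it should stay within roughly 10–20% of baseline.

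If a glued sham still drifts, check body temperature, anesthetic depth and carotid ties, then test the probe in its calibration standard. I'd only pursue clots if shams are stable and stroke animals still stay at 30%.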